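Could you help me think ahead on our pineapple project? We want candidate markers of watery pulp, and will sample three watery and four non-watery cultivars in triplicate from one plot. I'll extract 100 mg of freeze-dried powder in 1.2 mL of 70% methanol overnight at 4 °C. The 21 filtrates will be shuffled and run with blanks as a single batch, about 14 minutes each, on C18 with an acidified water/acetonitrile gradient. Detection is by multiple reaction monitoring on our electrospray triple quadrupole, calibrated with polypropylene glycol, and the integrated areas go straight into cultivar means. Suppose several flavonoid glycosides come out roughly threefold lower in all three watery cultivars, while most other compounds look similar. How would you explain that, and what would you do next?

You have no internal standard or pooled quality control, so sensitivity drift goes uncorrected. But 21 injections take only about five hours plus blanks, and shuffling spreads any drift across both groups. That would hardly lower one compound family threefold in just the watery cultivars.

The likely explanation is that these cultivars contain less of those glycosides per gram of dry pulp, perhaps through reduced flavonoid synthesis or glycosylation. They are reasonable candidate markers, though they need not cause wateriness. Next, confirm their identities and concentrations with authentic standards, treating cultivar as the unit of replication, then test whether they predict watery pulp in additional cultivars and another season.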